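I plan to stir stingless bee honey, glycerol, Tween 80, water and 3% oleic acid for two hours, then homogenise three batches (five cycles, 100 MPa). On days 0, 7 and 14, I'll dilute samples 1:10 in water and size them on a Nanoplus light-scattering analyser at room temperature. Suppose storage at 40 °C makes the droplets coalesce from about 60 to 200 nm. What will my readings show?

Dynamic light scattering measures how quickly scattered light fluctuates as droplets diffuse, then converts that rate into a hydrodynamic diameter. A 200 nm droplet diffuses about a third as fast as a 60 nm one, and both are comfortably within the Nanoplus range.

Could this indirect measurement still report less than 100 nm after coalescence? Small droplets or Tween micelles would have to dominate the signal, but scattering rises steeply with size. Each 200 nm droplet scatters very roughly several hundred times more than a 60 nm one, so the intensity-weighted result favours the larger droplets. Dilution will not split coalesced droplets, and the remaining honey and glycerol will slightly inflate the sizes if you enter water's viscosity.

Your readings will therefore show the growth, from about 60 nm on day 0 to around 200 nm or somewhat higher once coalescence has reached that stage. If it is still under way on day 7, expect an intermediate Z-average, probably with a broader distribution and higher polydispersity index.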